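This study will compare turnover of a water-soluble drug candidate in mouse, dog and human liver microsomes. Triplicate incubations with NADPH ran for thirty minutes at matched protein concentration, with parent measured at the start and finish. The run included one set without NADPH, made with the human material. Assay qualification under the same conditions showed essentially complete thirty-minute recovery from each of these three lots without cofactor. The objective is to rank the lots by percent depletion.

Choice of baseline. The human no-NADPH incubations will serve as the reference for all three lots. Sharing a reference becomes unsafe when preparations lose different amounts of compound without metabolism, as hydrophobic drugs can even in glass at matched protein. That difference can then masquerade as the whole turnover. This candidate is water-soluble, and qualification has already established equal recovery from the actual lots in use. No additional incubations are required.

Calculation. For each replicate, percent NADPH-dependent depletion will equal 100 × (mean final parent in the shared reference − final parent with NADPH) / starting parent. Each lot will be summarized by its mean and standard deviation, with measured and nominal starting concentrations listed alongside.

Interpretation. Depletion that clearly exceeds reference loss and replicate variation will be read as metabolism. Values within that variation will be labeled unresolved. Lots will be ranked by mean depletion, leaving any that cannot be distinguished unordered. Results will describe the extent of turnover at thirty minutes, because a single endpoint does not establish an initial rate.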